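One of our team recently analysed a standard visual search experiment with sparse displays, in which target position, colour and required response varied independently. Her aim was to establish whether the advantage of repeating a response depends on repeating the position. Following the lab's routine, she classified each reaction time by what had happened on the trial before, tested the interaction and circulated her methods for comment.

Extend the analysis to about eight lags, fitted together, and estimate the different-position benefit separately for lag one and a preselected older window. Priming that seems confined to one position initially may surface elsewhere later, so both estimates must rule out a meaningful benefit before she declares it position-specific. Delayed transfer is not firmly established, and this checks for it directly.

Next, compare decaying response-history models by AIC, letting transfer be complete, absent or declining with distance. Testing only the two extremes would force partial transfer into the wrong category.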